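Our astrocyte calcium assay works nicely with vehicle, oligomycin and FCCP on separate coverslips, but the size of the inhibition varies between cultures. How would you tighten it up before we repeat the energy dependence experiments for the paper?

I'd make each culture its own complete experiment, with two or three coverslips per treatment, recorded in random order on the same day. Your assay works, and some variation is expected because astrocyte cultures differ in how well glycolysis compensates.

Standardise the things that set that capacity: plating density, days in vitro, serum lot and time since feeding. Feed 24 hours beforehand, then equilibrate for 30 to 60 minutes in recording buffer with fixed glucose, say 5 mM. Keep dye loading, temperature and DMSO identical, and use an agonist concentration near its EC80.

Unless you've already titrated them, start with 1 µM oligomycin and 1 µM FCCP for ten minutes, from single-use aliquots. Use protein-free buffer because albumin binds FCCP, and rinse the chamber and tubing with ethanol, then water, because oligomycin carries over.

Choose one endpoint in advance, such as baseline-subtracted area under the curve, and report resting calcium separately. Average cells within coverslips, then coverslips within cultures, and analyse with culture as a blocking factor. Six independent cultures is a reasonable starting point, adjusted for your existing variance.

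If the spread persists, measure lactate release and add an oligomycin arm with 2-deoxyglucose replacing glucose. Uniform inhibition there would support variable glycolytic compensation. For the paper, lean on oligomycin and a parallel ATP measurement, since FCCP also disrupts mitochondrial calcium uptake. Oligomycin can itself suppress calcium oscillations in smooth muscle by raising reactive oxygen species (ROS). That may not hold in astrocytes, so before crediting ATP, measure ROS and check whether the mitochondrial antioxidant MitoTEMPO (10 µM) relieves either drug's effect.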